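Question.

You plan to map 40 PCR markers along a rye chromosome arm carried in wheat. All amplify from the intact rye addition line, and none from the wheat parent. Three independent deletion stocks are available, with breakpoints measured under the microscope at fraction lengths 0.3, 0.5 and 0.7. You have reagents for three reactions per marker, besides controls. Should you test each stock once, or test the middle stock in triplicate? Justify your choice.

Model answer.

The obvious worry is that the primers might amplify wheat sequences, but the blank wheat parent disposes of that.

More serious is that the second design takes one stock's description as a complete inventory. Whatever else a stock contains will be attributed to the experiment, and repetition only reproduces the error. For instance, a protein made in E. coli can already carry phosphate, probably from the host, and a gel then credits it to the kinase added later.

PCR is equally indifferent to where its signal comes from. Should the middle stock harbour a piece of the lost rye segment on another chromosome, markers beyond 0.5 would amplify three times out of three and be placed too near the centromere. This is only a possibility in these stocks, but in wheat, line 1AL6 (0.56) does keep markers that 1AL3 (0.61) lacks, perhaps for that reason.

Test each stock once, because a cytological breakpoint should be trusted only when losses nest. Include several known distal markers among the controls. A marker absent at 0.7 must be absent at 0.5 and 0.3. Repeat any exceptions before assigning them. If one stock reproducibly violates the order for several markers, define the bins with the other two.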